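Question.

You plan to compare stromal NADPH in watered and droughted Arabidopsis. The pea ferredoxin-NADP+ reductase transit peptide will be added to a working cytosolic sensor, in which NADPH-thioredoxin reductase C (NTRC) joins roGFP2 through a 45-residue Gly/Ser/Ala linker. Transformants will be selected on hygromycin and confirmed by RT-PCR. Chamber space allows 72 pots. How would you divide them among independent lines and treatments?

Model answer. The replication assumes that the sensor enters an organelle, yet selection and RT-PCR establish only that its gene is present and transcribed. Transport is a separate event, which can fail for a correctly addressed protein. Thus a protein meant for the chloroplast's internal membranes can remain in its fluid interior when isolated leaf cells are left in darkness, probably because insertion needs a proton gradient generated by light.

Here the stalled cargo would be the sensor. With 45 linker residues it fails to accumulate in chloroplasts, although it works in the cytosol. Every line would share that defect, so a flat drought response could be well replicated and say nothing about the stroma.

The construct must therefore change before pots are assigned. A 30-residue Gly/Ser/Ala linker allows chloroplast accumulation with an equally good NADPH response, for reasons still unknown. Make that change first, keeping the pea peptide, since stronger peptides and new linker compositions are untested. Express both lengths transiently and compare their fluorescence with chlorophyll. Then raise three independent lines of the shorter version, confirm chloroplast fluorescence in each, and give each line twelve watered and twelve droughted pots.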